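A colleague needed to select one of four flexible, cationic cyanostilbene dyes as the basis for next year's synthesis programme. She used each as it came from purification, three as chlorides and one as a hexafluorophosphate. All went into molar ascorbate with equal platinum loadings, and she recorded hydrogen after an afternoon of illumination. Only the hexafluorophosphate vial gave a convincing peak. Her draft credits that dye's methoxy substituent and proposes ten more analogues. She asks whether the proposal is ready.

The proposal should wait, because the screen confounds substituent with counterion. Such dyes work when aggregation restricts their motion. Charge-diffuse hexafluorophosphate favours assembly, while chloride does so weakly and abundant ascorbate can dissolve the dye altogether. Equal ionic strength therefore did not make the comparison fair, and her winner may merely be the one that remained solid.

She should convert all four to a common salt and titrate each with sodium iodide in the reaction medium. Once fluorescence quantum yield has risen to a steady value and microscopy shows particles, she can remeasure hydrogen. Iodide is compatible with the platinum reaction. Each dye also needs a control receiving water, and a filtration test to show that activity resides in the solid.

Every sample should be precipitated promptly, without annealing, since slowly grown crystals can be an order of magnitude less active. That figure is known from only one dye family, but a heated duplicate would test it. She should choose her scaffold from the new hydrogen rates, as brightness cannot substitute for them.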